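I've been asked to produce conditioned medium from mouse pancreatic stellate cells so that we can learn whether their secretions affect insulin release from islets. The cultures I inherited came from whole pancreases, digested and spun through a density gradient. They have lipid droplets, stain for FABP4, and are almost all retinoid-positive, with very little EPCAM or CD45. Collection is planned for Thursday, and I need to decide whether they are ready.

Mesothelial cells can co-purify with stellate cells and pass all those checks, so perhaps a third of my secreting cells could be mesothelium. The evidence for that fraction is thin, so I'll measure mine at collection age. I'll count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells, and run Msln and Upk1b against Dpt by qPCR. If mesothelium is appreciable, I'll sort retinoid-positive, SCA1-positive cells lacking F4/80, CD45 and CD31. Then I'll repeat both tests and compare Acta2 with unsorted cultures, since sorting may activate them.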